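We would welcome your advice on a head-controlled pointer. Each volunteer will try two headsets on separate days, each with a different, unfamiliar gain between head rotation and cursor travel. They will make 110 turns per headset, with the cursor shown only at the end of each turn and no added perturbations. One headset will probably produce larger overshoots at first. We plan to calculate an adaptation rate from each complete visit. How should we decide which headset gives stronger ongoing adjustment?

Base the comparison on settled performance at each visit. People learning a cursor gain from endpoints have lower rates at first, probably while they acquire the mapping. Over a complete visit, the headset with larger initial overshoots could seem to support weaker adjustment even if later behaviour is identical.

Treat each person's two visits separately. Starting with the final 10 turns, calculate the robust mean error and its 95% confidence interval. Bring in preceding turns one by one until you reach the start, and retain the set whose interval is smallest. On those signed errors, run a robust fit of e[t+1] − e[t] = b0 + b1·e[t], and take −b1.

This rule behaves well in simulation, but its advantage in people remains open, so also calculate rates from all turns and from the final 40. If the late estimates conflict, or errors drift as necks tire, first try obtaining more trials. Shuffle the late errors repeatedly as well, because uncorrelated noise scores near one, and rates within the shuffled range do not demonstrate correction.

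Once the late estimates agree and errors are steady, compare the headsets using each volunteer's paired steady-state rates.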